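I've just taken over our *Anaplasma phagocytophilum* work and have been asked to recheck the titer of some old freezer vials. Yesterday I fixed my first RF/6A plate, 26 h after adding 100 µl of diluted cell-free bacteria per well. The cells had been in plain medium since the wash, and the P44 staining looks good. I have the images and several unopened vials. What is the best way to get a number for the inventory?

Use another vial, because yesterday's plate could make the stock look roughly four times weaker than it is. Vacuoles begin shedding bacteria at around 18 h in these cells, so your images miss many originals and include their offspring. You cannot dependably calculate your way back.

Plate duplicate doubling dilutions immediately on thawing, spin at 1,000 × g for 3 min, and incubate for an hour. Wash twice and replace with antibiotic-free medium.

**The change that matters is adding chloramphenicol, 105 µM final, at 16 h and leaving it in.** Shedding requires new bacterial protein, so each founding vacuole will stay filled.

Between 24 and 26 h, fix in ice-cold methanol for 10 min. Average P44/DAPI-positive vacuoles from four 40× fields with under 50 apiece. Your inventory value, in units/ml, is that average × (well area/field area) × fold dilution ÷ 0.1.

Make sure counts halve down the series. The timing has only been worked out for one strain, so if single-bacterium clusters appear, test hourly supernatants on fresh cells and treat two hours before they turn infectious.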